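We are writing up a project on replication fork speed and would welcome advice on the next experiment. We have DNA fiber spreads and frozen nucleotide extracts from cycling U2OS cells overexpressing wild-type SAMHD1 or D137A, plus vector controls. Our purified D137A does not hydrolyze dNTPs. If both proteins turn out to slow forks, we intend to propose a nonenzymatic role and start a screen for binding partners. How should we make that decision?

The pools in your extracts reflect synthesis, consumption and whatever hydrolysis the expressed protein achieved inside the cell. D137A impairs allosteric activation while retaining the catalytic residues, and when overexpressed it can lower dNTPs partway toward wild-type levels. Slower forks with D137A could thus reflect an ordinary nucleotide shortage.

Before committing to the screen, repeat the experiment with the active-site mutant D207N, matching protein levels by western blot. That is the construct on which your argument should rest.

Next, quantify each dNTP across separate transfections and work out (vector − mutant) / (vector − wild type). I would expect about zero for D207N and a value between zero and one for D137A. Other groups' experience is mixed, and the pattern may not transfer to U2OS, so check both values yourselves.

Then score the fibers. If D207N slows forks while leaving pools at vector levels, a hydrolysis-independent role is worth pursuing. If only the constructs that lower pools slow forks, nucleotide depletion remains a plausible explanation, and D137A alone would not justify the screen.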